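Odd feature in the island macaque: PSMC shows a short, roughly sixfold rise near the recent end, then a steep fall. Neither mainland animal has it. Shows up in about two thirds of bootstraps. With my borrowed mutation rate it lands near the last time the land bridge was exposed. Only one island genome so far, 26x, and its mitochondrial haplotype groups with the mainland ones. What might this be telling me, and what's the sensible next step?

My best bet is a fitting artefact. PSMC can produce just this peak and crash when size changes within its first time window, as an island decline might. Bootstraps reuse the same windows, so they can repeat the error, and a borrowed rate makes the land bridge match weak evidence.

Run all three animals with `-p "4+25*2+4+6"`, `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`, since splitting the first window can create a peak as well as remove one. For each animal, bootstrap the pattern that minimises spikes one step wide. A peak that vanishes or moves under any pattern shouldn't be interpreted.

If it holds, spans several steps, and survives masking repeats and unusually deep sites, mainland gene flow becomes plausible, since admixture inflates apparent size. The mitochondrial grouping fits that, but equally fits recent colonisation. Several more island genomes would then let you compare split models with and without migration.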